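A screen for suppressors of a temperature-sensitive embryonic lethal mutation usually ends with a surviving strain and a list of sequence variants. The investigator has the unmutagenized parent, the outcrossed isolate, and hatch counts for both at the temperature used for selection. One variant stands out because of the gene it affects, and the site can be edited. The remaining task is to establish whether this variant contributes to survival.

Recreate the variant in the parent, and assay it at slightly milder temperatures as well as the selection temperature. The isolate may owe its survival to several variants together, so a true suppressor on its own can appear inactive under the original conditions.

First lower the temperature in half-degree increments until the parent yields some survivors. Commit to testing and reporting every increment from there to the selection temperature. At each, include the parent, the isolate, independent recreated lines, the isolate with the variant reverted, and wild type carrying the variant. Shift all strains at the same stage for the same time, with a thermometer beside the plates. Score each mother's fraction of hatched embryos, and compare strains at equal temperatures. If the variant is itself harmful, multiply the single-mutant viabilities to obtain the baseline: 0.20 and 0.80 predict 0.16.

Rescue confined to milder conditions identifies a partial suppressor, while loss of rescue on reversion shows that the isolate needs it. Rejection requires both tests to be negative. No universal temperature offset is established, so locate each parent's threshold by measurement.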